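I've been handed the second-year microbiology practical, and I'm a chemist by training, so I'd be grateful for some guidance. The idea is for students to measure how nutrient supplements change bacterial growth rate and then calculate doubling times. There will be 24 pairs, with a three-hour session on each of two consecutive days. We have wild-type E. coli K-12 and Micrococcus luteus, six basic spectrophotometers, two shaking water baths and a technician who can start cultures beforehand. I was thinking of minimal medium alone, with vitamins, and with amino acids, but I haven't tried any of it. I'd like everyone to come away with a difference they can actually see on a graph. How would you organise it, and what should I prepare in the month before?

Use only E. coli, and replace the vitamin treatment with rich broth. Wild-type K-12 makes its own vitamins, so that curve would overlap the control, and M. luteus is too slow and fussy in minimal medium.

Compare M9 with 0.4% glucose, the same with 0.5% casamino acids, and LB. At 37°C, expect doubling times of roughly 60 to 80, 35 to 45 and 20 to 30 minutes, respectively.

For the month before:

1. In week one, confirm that your strain grows in plain M9, since many laboratory K-12 derivatives need thiamine. Add glucose, magnesium and calcium from separate sterile stocks after autoclaving.
2. In week two, run the whole experiment on the class equipment and count how many flasks the baths hold.
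3. In week three, rehearse with the technician and keep the data as a backup.
4. In week four, prepare media with 25% spare, cuvettes, disinfectant and the handout.

For the class:

1. Have the technician grow overnight cultures in each medium, then dilute them into the same medium to reach OD600 of about 0.3 at the start. This matters most, because stationary cells can lag for much of the session.
2. Put four pairs on each spectrophotometer, with one flask per pair, covering all three media plus a duplicate. That means twelve flasks per bath. If they won't fit, share three flasks per group.
3. On day one, students inoculate 25 mL of prewarmed medium in a 125 mL flask to OD 0.05, then read 1 mL every 15 minutes for two hours against a matching blank. Stagger the pairs and return flasks promptly, since cooling slows growth.
4. On day two, they plot ln(OD) against time, fit the straight portion below about OD 0.6, and divide ln 2 by the slope. It is simply first-order kinetics.

Pooling the results gives about eight replicates per medium, and anyone with a failed culture still has data to analyse.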